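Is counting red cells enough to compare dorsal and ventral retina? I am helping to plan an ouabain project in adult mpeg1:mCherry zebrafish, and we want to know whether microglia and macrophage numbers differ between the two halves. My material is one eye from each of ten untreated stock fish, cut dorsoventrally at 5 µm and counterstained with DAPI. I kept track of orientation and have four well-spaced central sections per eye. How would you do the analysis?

Yes, red cell counts will answer this. The reporter becomes unreliable during the first few days after retinal tissue is destroyed, when many cells that look like macrophages show no mCherry. Such samples call for counting by L-plastin irrespective of reporter, with Mpx and H&E to check identity. Yours come from untreated stock fish, in which essentially all retinal leukocytes carry the reporter signal, so you can use the slides as they are.

I would run the analysis in this order.

1. Photograph both halves of every section with identical settings. Have someone code the images so that you do not know which half you are scoring.
2. Select matching dorsal and ventral stretches at similar distances from the optic nerve head. Decide beforehand how you will handle folds and tears.
3. Draw the counting region from the bottom of the outer nuclear layer to the bottom of the ganglion cell layer. If you want all retinal cells, include the outer layers in both halves, taking care over red autofluorescence from photoreceptors.
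4. Tally a cell only when mCherry cytoplasm surrounds an intact DAPI nucleus. Microglia are highly branched, and tallying every red fragment would count some of them repeatedly.
5. Trace the base of the outer nuclear layer to get each stretch's length in µm. Its density is 100 × cells / length, in cells per 100 µm.
6. Average across the four sections to obtain one dorsal and one ventral value for each animal.
7. Subtract ventral from dorsal within each fish. Plot the ten differences and give their mean with a confidence interval. A paired t-test is suitable if the differences look roughly normal.

Your sample size is ten fish, however many images you score. A consistent difference can be read as a regional difference in the resident microglia and macrophage population.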